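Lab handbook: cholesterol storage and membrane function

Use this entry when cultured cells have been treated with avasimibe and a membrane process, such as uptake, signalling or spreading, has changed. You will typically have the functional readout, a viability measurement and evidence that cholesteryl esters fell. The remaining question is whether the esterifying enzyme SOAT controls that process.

1. Quantify plasma membrane ceramide and hexosylceramide, because limited T cell evidence shows that avasimibe also suppresses glucosylceramide synthase.
2. Express hexosylceramide/ceramide relative to the matched vehicle ratio, which cancels recovery differences. A consistent drop suggests synthase suppression.
3. Run vehicle, avasimibe, pactimibe and eliglustat together, with comparable, non-toxic ester depletion by both SOAT inhibitors. This separates the enzymes and matters most.
4. Favour SOAT when pactimibe alone copies the phenotype without disturbing sphingolipids, and the synthase when eliglustat alone does. If both do, both may contribute.
5. Never rely on matching D-PDMP, since it has additional targets.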